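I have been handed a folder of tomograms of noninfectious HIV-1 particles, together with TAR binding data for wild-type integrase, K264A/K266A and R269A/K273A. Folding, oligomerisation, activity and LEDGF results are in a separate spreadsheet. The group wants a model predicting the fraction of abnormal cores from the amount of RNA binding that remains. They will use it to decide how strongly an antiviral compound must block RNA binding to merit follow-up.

The natural first move is to plot abnormal cores against RNA binding and read off a cutoff. But that treats RNA as the only thing these mutants lose. INI1/SMARCB1 uses the same C-terminal residues, and both double substitutions weaken the two interactions similarly. My curve could equally describe INI1 loss, and nothing in the spreadsheet would tell me. A compound blocking only RNA might behave quite differently.

So I need an INI1 column first. I will request parallel Alpha assays of the GST-tagged domains against biotinylated TAR and His-SUMO-INI1 183–304, below saturation and near 100 mM NaCl. W235F should keep both interactions and W235E should lose both. I will calculate (mutant − background)/(wild type − background) for each partner. I also want full-length pull-downs, especially for K264A/K266A, where the INI1 evidence covers only the isolated domain.

If the columns fall together, no regression can separate them. I will report that the surface matters, and that an RNA-specific cutoff needs a separating mutant or independent evidence. Meanwhile, we should test compounds against both interactions.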